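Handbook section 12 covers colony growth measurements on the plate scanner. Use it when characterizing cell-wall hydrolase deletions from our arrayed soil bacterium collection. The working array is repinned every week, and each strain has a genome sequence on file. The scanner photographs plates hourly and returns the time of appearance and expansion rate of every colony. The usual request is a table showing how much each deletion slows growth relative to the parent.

A quick scan of the working array could label a crippling deletion as mild. Separation mutants can regain much of their growth in around five transfers with nothing new in their sequence. Support is qualitative and limited to one species, so no safe transfer count or correction factor exists.

1. Obtain several independent isolates frozen at isolation, rebuilding if necessary. Keep pinpoint and tacky colonies, since discarding them favors mildness.
2. Log all transfers, including construction, because each allows adaptation.
3. Repin isolates and parent at least five times, or up to the working array's count if higher. Freeze intermediates to locate any change.
4. Scan early and late stocks together after minimal regrowth. This is the decisive test of stability.
5. Score texture and gently mounted chains separately, including clumps and the longest chains, because traits can recover unevenly.
6. Sequence both stocks to seek mutations, and complement to confirm the cause. Neither replaces step 4.
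7. Where stocks differ, tabulate both with transfer counts, taking the earliest as the best estimate. Where they agree, the working array is acceptable for that trait.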